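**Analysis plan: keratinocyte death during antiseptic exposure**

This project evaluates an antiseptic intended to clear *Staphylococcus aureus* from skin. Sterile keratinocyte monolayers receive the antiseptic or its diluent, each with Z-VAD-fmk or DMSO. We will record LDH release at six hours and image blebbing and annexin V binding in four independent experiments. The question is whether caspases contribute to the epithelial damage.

Protection by Z-VAD-fmk can have a bacterial explanation when epithelial cells contain cytosolic *S. aureus*. The drug inhibits staphopain A, a secreted protease that promotes apoptosis-like death, and bacterial counts would not expose that effect. These monolayers are sterile, so there is no bacterial enzyme to inhibit. The standard analysis applies, without protease assays or bacterial mutants.

From each antiseptic reading, we will subtract the diluent reading with the same inhibitor or DMSO treatment. Protection will be calculated as 1 − (corrected Z-VAD-fmk LDH / corrected DMSO LDH), provided the antiseptic causes lysis clearly above background. Technical wells will be averaged within each experiment, and we will report the mean and 95% confidence interval across experiments. Lysate spiked with antiseptic will check for interference with the assay.

Reproducible protection, together with blebbing and annexin V binding before rupture, will be read as evidence of caspase involvement. The usual caveat about host cathepsins and calpains applies, and any claim that a particular caspase is required will await its knockout.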